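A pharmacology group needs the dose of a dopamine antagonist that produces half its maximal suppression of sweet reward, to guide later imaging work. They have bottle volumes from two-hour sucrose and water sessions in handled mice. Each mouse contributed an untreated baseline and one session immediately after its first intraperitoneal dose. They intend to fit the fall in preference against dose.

Start with P = 100S / (S + W), where S and W are sucrose and water intake. An unfamiliar injection can add water E, giving 100S / (S + W + E). Taking S = 1.9, W = 0.1 and E = 0.5 mL for illustration, 95% becomes 76% without any drug action. The fitted dose would inherit that distortion.

Evidence for this response is limited, so check water after vehicle. If it rises, inject vehicle before sessions on consecutive days until water regains its uninjected range. Then repeat dosing with concurrent vehicle controls, and fit changes from the final vehicle baseline.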